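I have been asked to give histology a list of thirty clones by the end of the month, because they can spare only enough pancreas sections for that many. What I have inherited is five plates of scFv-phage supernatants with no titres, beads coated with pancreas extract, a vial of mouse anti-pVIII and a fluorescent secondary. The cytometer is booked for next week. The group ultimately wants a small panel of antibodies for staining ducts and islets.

My list is only useful if one threshold means the same thing in every well. By habit I would wash off unbound phage before staining, but rich cultures leave more phage stuck nonspecifically, and I could spend the sections on clones that merely grew well.

So I will leave the supernatant on the beads after overnight binding and pipette in anti-pVIII to 1 µg/mL. That feels wasteful, since free phage will compete for antibody. Yet that competition is probably what holds background down, and it can leave enough signal to spot binders. After an hour of shaking at room temperature, I will pellet, wash once with PBS and add secondary at about 4 µg/mL.

I cannot assume this transfers to our beads, as the evidence is narrow. This week I will try both wash orders on phage without scFv, spanning 10^8 to 10^10/mL, and keep the one with the most level, reproducible baseline. A borrowed positive clone would show whether I am losing signal.

Clones with geometric means at least double the control average become candidates. I will titre and sequence those before choosing thirty, since brightness alone cannot rank their quality.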